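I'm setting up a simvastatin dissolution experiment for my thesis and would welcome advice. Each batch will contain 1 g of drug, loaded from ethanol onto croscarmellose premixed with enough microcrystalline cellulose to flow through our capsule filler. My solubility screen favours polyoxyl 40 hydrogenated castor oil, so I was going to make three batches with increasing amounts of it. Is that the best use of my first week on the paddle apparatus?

Spend those three batches on how the powder is assembled. Your whole series would be dried with cellulose, which can raise or lower the release rate relative to dry blending. If it lowers it, every surfactant level could be equally slow, even with excellent solubility and little crystalline drug.

For batch A, dissolve your gram of drug with 0.5 g surfactant in minimal ethanol and knead it into 2.5 g croscarmellose only. Give it a day at 40 °C, sieve to 0.3–0.85 mm, and fold in dry cellulose until it flows, perhaps 10 g.

For batch B, use identical quantities and sieves, but include the cellulose before drying. For batch C, simply blend the dry powders.

Compare the amounts dissolved at ten minutes in triplicate. Route A can deliver around double what B does, but that is known only for ezetimibe, and the picture across laboratories is inconsistent. Your comparison will show whether it holds for simvastatin. Afterwards, explore 0.25–0.75 g surfactant with whichever route proves quickest.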